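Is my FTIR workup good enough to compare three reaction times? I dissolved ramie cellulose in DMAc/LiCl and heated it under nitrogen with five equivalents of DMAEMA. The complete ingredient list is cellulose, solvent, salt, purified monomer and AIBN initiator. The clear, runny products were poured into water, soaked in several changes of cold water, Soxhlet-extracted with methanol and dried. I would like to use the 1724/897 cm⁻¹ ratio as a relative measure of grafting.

Yes, that workup suits your reaction. Direct precipitation becomes misleading when the recipe includes a divinyl crosslinker such as methylenebisacrylamide. PDMAEMA can then form insoluble microgel, which gets buried in the regenerated cellulose and may dominate the ester band unless it is removed beforehand.

Your ingredients include no crosslinker. Ungrafted PDMAEMA should therefore consist of soluble chains, which cold water and methanol can extract. Your clear solutions fit that picture, and there is no reason to add a particle separation.

Go ahead and record spectra of the samples once they reach constant mass under vacuum. Use the same baselines throughout, divide the absorbance at 1724 cm⁻¹ by that at 897 cm⁻¹, and compare the reaction times using replicate preparations. To confirm that washing is complete, extract one sample again and see whether its ratio holds steady.

Describe the result as a relative index, as you propose. Mass percentages would require calibration against known blends, and an ester band alone cannot distinguish bonded chains from any that remain physically entangled.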